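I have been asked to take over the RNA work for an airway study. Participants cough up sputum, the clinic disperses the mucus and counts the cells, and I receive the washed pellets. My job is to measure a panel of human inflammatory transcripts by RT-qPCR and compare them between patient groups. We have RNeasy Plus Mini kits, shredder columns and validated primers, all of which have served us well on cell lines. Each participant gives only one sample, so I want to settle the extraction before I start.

Most people would lyse the pellet, shred it and trust the gDNA eliminator column, and that was my first thought too. But sputum carries bacteria, which probably survive the buffer. A shredder only reduces viscosity, and the column can only catch DNA that has been released, so bacterial DNA ends up in the RNA. My human primers would not reveal it, yet it would inflate the absorbance reading and make me load too little RNA.

Could I digest it afterwards? An hour of DNase is not enough, a full day degrades RNA, and repeated rounds raise Ct values. I need to break the bacteria before the column.

I will divide the cells into aliquots of about one million and add 350–600 µL of Buffer RLT Plus, allowing for what the beads retain. Then comes the step that matters most, which is vortexing for 5 minutes with mixed 0.5 and 1.0 mm ceramic beads. I won't substitute 3 mm glass beads, since they leave some DNA behind. After spinning at 12,000 × g for 1 minute, I will load the supernatant onto the gDNA eliminator and purify RNA from the flow-through without DNase. For degraded samples, I can use the kit's total RNA variant to keep fragments under 200 nucleotides.

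The evidence is limited and comes from stable COPD, so I will first split spare samples and process them with and without beads. Universal bacterial PCR on RNA that has not been reverse transcribed should give no band after bead treatment. I must test the polymerase without template first, because some enzymes contain bacterial DNA.

Bacterial RNA will remain and confound integrity numbers. Instead, I will amplify about 75 and 400 bp of one human housekeeping transcript and calculate ΔCt = Ct(long) − Ct(short). If efficiencies are comparable, a larger gap means more degradation.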